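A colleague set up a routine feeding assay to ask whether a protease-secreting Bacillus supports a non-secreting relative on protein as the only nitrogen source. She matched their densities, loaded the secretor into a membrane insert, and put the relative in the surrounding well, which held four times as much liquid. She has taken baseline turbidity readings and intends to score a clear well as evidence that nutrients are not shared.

That scoring is unsafe, because sharing itself can starve both strains. Multiply density by volume on each side, then divide non-secretors by total cells. Her arrangement gives 80%, enough to prevent measurable Bacillus growth despite the membrane, probably by draining the secretors' food. Reversed placement gives 20% and should permit rescue.

She should add that arrangement, then hold placement constant while varying strain ratio and protein concentration. Every culture needs following until growth levels off. Outcomes are inconsistent across organisms, and some mixtures eventually equal or exceed secretors grown alone.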